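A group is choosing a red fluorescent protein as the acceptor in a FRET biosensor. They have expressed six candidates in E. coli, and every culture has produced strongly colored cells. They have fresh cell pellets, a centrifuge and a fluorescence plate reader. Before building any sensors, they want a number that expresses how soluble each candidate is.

Start from where the light originates. Dissolved protein contributes fluorescence D, and folded but aggregated protein contributes A, because aggregates can glow. We want D/(D + A).

Suppose lysis is complete and moves a fraction f of the aggregates into the supernatant. The supernatant reads S = D + fA, and the pellet reads P = (1 − f)A. Therefore:

S/(S + P) = (D + fA)/(D + A).

This gives solubility only when f is near zero. Sonication can raise f, probably by fragmenting aggregates, pushing good and bad candidates alike toward one.

To keep f small, skip sonication. Rock cells in the mild detergent reagent B-PER, at 4 mL per gram, for 15 minutes at room temperature. Spin above 20,000 × g for 10 minutes, resuspend the pellet to the supernatant's volume, and rank by S/(S + P) using background-subtracted, linear readings. Include mEGFP, since unbroken cells inflate P.

The size of f is unknown, and labs' experiences differ, so lyse split cultures both ways. If mEGFP extracts fully in both, suspect aggregation in any candidate that needs sonication.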